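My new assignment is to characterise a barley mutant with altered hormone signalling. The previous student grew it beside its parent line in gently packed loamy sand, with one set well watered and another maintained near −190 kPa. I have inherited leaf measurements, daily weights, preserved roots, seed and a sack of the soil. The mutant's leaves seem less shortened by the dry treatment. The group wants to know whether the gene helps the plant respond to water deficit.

The usual first move would be to test the genotype-by-watering interaction and assign the gene a role in sensing water. But I would get the same interaction if the mutant responded weakly to hard ground. Soil like ours can strengthen from about 0.3 to 1 MPa with this much drying, however gently packed, and 0.75 MPa is enough to curb leaves and tillers in well-supplied wheat, probably through signalling.

I will repack the spare soil at the original density, measure penetrometer resistance at several water contents, and translate the old weights into resistances. If nitrate was equal, thicker roots from the dry pots would also suggest impedance.

My main test will use both genotypes in sand columns over nutrient solution, with a water table 30 cm deep. Loading a 14 cm disc with 17 kg should give around 0.75 MPa, versus 0.2 under foam. If the mutant keeps a similar advantage in stressed-to-control leaf length, impedance becomes my leading explanation. The wheat evidence is indirect and may not transfer to barley, so for now I will record only an altered response to soil drying.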